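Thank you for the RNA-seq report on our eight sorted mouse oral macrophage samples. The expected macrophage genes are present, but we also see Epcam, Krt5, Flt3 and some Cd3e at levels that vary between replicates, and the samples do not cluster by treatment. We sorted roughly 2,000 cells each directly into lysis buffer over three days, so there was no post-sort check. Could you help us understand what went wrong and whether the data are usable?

The likeliest explanation is that varying numbers of other cells entered the sorts. The data may support exploratory conclusions, but I would not yet trust a treatment comparison. There are three causes to consider.

1. Sort impurity is the strongest candidate. Epcam and Krt5 suggest epithelial cells or fragments, Flt3 suggests DCs, and Cd3e suggests T cells, possibly in doublets. Epcam tracking with Cd207 would instead implicate Langerin+ DCs, which are CD64-high in the tongue and can enter even a tight CD64+ gate. Backgate the saved sort files to look for loose gates.

2. Sort day may be obscuring treatment. Color the PCA by day, and include day in the model if both groups were represented across days. If day and treatment coincide completely, no correction can separate them.

3. Low input may be amplifying noise and ambient RNA. Compare genes detected, duplication and mapping rates, and exclude only clear technical failures.

The quickest test is to score each sample for epithelial, DC and T cell signatures, using several genes each, and compare those scores with the leading principal components. If contamination is modest and unrelated to treatment, reanalyze with day or the dominant score as a covariate, since eight samples cannot support many adjustments. Keep findings that survive omitting the worst sample, and validate them independently. Simply deleting the marker genes will not help, because contaminants also contribute shared genes. The treatment effect could also be small.

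If contamination is heavy or tracks treatment, I would repeat the experiment. Sort live CD45+ CD11b+ CD64+ singlets in purity mode, excluding EpCAM, CD3, Ly6G, Siglec-F and CD26-high cells. The EpCAM exclusion removes both epithelial cells and those Langerin+ DCs. Wash well beforehand to reduce free RNA, balance treatments within each day, and prepare all libraries together. You can still collect into lysis buffer, but first sort a few hundred cells into ordinary buffer and rerun them, aiming for at least 95% purity.

A good first step is to match each sample to its sort day, as that alone may decide whether reanalysis is worthwhile.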